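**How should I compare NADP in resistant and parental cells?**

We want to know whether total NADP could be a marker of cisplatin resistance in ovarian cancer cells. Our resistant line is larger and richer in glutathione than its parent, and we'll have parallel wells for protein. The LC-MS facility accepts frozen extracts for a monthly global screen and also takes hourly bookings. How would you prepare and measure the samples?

**Best answer**

Most people would worry about cell size, but your protein wells let you correct for that. I'd think harder about how long reactive ingredients will stay together, since a mixture doesn't stop when the experimenter does. A polymerase left with spare primers, for example, goes on making unwanted DNA duplexes during the cleanup meant to remove those primers.

In a generic extract awaiting the monthly screen, NADP+ and NADPH probably break down and turn into each other. Your lines differ in redox chemistry, so their losses needn't match. The bias could favour either, leaving you with a marker that points backwards.

Global screens can get the sign of an NADP difference wrong, however well replicated, so book the instrument for harvest day. Take five wells per line, remove the medium, and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, add roughly 9 µL of 15% ammonium bicarbonate per 100 µL and spin cold. Quantify each form by targeted LC-MS against fresh standards, checking spike recovery in both lines. Use the screen to see whether related metabolites support the direction you find.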